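Pipette extra quinone into a cuvette of mitochondria partly inhibited by a carboxamide fungicide, and the inhibition should ease. All the fungicide is still there. But it works by sitting where quinone normally binds to an enzyme, and now it gets that seat less often. How much less may vary between species. Whenever molecules contend for a seat, the effect of each reports on the contest as well as on its own dose.

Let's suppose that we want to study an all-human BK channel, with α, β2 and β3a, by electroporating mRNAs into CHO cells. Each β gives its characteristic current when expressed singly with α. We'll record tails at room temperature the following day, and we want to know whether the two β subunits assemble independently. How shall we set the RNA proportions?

The seats are now the four β positions on a channel, and either subunit could act as the other's quinone. Which will prevail? The analogy can't say. In frog oocytes, human β2 overwhelms an equal dose of mouse β3a, although that subunit expresses well alone and inactivates faster. The reason is unknown, and we've changed both cell and species, so treat this as a suspicion. If it holds, equal doses would hide β3a, and we might declare it excluded.

Keep α and β2 constant, near 1:1, and raise only β3a, from parity through 4-, 8-, 12- and 24-fold excess. A masked subunit's tail should emerge along that series. Record your own single-β controls, because human β3a inactivates more slowly and less completely than the mouse version. Finally, fit one factor that translates delivered ratios into effective ratios throughout the series, and test independence with that correction in place.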